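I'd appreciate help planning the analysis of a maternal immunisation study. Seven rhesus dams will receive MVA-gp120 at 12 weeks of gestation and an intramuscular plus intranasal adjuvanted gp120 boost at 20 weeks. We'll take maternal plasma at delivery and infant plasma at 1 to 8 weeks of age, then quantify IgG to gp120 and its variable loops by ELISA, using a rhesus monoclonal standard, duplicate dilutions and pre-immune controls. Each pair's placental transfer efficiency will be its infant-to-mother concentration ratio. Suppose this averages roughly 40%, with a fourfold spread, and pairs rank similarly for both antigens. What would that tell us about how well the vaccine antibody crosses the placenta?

It would show that vaccine antibody reaches the infants, but the 40% would probably understate transfer substantially, and the fourfold spread need not reflect any difference between placentas.

The difficulty is that the mothers are sampled at delivery and the infants up to eight weeks later. Placental supply stops at birth, and macaques absorb very little IgG from milk into the blood. The infant's concentration then falls as antibody is broken down and diluted by growth.

Could that fall be small enough to ignore? It could over a few days, but your window spans seven weeks. Taking a rough half-life of two weeks, an infant born with the same concentration as its mother would give a ratio of about 70% at one week, 25% at four weeks and 6% at eight weeks. Even a three-week half-life gives about a fivefold difference across the window. Sampling age alone could therefore produce both your average and your spread, with complete transfer in every pair.

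The similar ranking for the two antigens doesn't help, because both measurements come from the same sample and have decayed for the same time. The standard, duplicates and pre-immune controls support the concentrations you measure, but cannot recover what was there at birth.

I would collect cord blood, or infant blood within the first day or two, and pair it with maternal plasma at delivery. Use that ratio as transfer efficiency, recording gestational age and time since the boost, and use the later samples to describe persistence. If birth samples are impossible, bleed every infant at the same early age and at least twice afterwards, then extrapolate log concentration back to birth and label the result an estimate. With only one variably timed sample each, report the ratios against infant age and don't rank the pairs by placental efficiency.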